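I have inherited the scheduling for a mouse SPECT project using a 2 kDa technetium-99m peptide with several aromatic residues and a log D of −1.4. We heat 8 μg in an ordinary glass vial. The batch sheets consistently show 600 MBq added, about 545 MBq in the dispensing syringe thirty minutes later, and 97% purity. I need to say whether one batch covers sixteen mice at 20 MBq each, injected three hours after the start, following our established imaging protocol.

A few micrograms of an aromatic peptide in ordinary glass makes me check recovery before anything else. Such preparations can leave over four fifths of their activity on the wall, even when log D is negative and the chromatogram is clean. If I had only a purity figure, I would budget cautiously and try silanized vials with more carrier.

Here, though, the sheets give the activity in the syringe, which has already left the vial. Thirty minutes of decay reduces 600 MBq to about 566 MBq, and 545 divided by 566 is 96%. This preparation comes out of the glass well and does so consistently. I can do the normal dose calculation with the recipe as it stands.

1. I add up the requirement. Sixteen mice at 20 MBq need 320 MBq at injection.

2. I allow for decay. With a six-hour half-life, the fraction remaining after three hours is about 0.71.

3. I multiply starting activity by recovery, purity and decay. That gives 600 × 0.96 × 0.97 × 0.71, or about 397 MBq.

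4. I compare supply with demand. The spare 77 MBq leaves room for needle dead space and small delays. Even an hour's slip would leave about 353 MBq.

5. I work out the peptide figures for the records. Eight micrograms at 2 kDa is 4 nmol, so the starting molar activity is 150 GBq/μmol. At three hours the whole batch corresponds to about 425 MBq, which puts roughly 0.4 μg in each dose.

6. On the day, I will run the usual purity check and assay each dosing syringe before and after injection.

One batch covers all sixteen mice. I have no reason to change the vial or the peptide mass, so I will book the session with the existing 600 MBq preparation.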